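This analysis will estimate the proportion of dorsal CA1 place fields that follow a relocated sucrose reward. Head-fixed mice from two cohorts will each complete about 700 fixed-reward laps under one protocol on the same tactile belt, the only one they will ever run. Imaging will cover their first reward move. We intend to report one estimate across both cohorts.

Pooling needs care when it mixes first and second belts, because in certain tactile-belt conditions CA1 favours the reward on the second even after equal training. That result varies by lab, so a two-belt design would need its own check.

Here every mouse contributes its only belt, with the same training and no earlier reward move. There is no second environment to separate out. We will compute stationary, intermediate and reward-following fractions per mouse, pool the cohorts and report means with confidence intervals across animals.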